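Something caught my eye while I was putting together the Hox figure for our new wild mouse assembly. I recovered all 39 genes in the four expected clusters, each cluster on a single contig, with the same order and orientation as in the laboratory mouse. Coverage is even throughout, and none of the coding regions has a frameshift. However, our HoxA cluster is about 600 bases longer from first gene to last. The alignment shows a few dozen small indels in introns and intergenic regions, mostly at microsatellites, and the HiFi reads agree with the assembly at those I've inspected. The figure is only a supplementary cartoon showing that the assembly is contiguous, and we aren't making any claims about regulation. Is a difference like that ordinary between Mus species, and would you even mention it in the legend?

Yes, that is entirely ordinary, and I wouldn't mention it in the legend. HoxA spans roughly 100 kb, so 600 bases is a difference of about 0.6%. Microsatellites change length quickly, and a few dozen small noncoding indels are what you would expect between Mus species. With even coverage, intact coding regions and HiFi reads agreeing at the sites you inspected, you have checked enough for this figure.

The legend could read: "Hox clusters in the [species] assembly. All 39 genes were recovered in four clusters, each on a single contig, with the same gene order and orientation as in the laboratory mouse reference ([version])."

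Label each cluster with its contig name and coordinates so that readers can find it, and add either a scale bar or "not to scale". Even drawn to scale, the difference would be about a millimetre across a full page width.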